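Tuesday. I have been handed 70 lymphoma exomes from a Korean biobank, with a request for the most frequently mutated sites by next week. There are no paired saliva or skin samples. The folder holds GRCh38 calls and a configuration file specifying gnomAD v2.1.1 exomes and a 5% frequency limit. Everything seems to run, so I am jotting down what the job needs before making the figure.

These calls come from cells carrying each patient's inherited variants plus a much smaller number of acquired ones. Whatever common allele the database omits will survive in patient after patient and top my figure. A huge reference sample does not protect me from missing records, so I cannot read absence as rarity.

That makes the release my priority. I will normalize, fetch current East Asian frequencies and keep blanks as NA. I would guess v4.0 removes a quarter or so more, but that is hardly a tested rule. Running both versions on these calls gives me 100 × (new removed − old removed) / old removed, which I will split by variant class and by missing versus low old frequency.

My final filter will reject anything above 5% in gnomAD exomes or genomes, ExAC, 1000 Genomes or a Korean panel. I will check top hits in a second Korean resource.

Could I overfilter? Yes, so I will review removals, quality flags and allele numbers. I will also flag sites where most carriers sit at 40–60% allele fraction. Lacking paired normals, my caption must say "candidates."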